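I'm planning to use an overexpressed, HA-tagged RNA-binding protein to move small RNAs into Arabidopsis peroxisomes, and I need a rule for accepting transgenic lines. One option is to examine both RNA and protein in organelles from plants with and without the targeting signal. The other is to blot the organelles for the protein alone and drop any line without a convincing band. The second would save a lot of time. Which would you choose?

A quick protein-only screen could label a working line a failure. In Arabidopsis, these fusions can deliver their small RNA yet hardly register in purified peroxisomes, even when total extract is full of them. Switching to an antibody against the protein itself may leave you with the same weak band. Choose your first option.

Grow lines with and without the signal, and pick a known cargo that you can detect in total RNA from each. After 16–20 hours in the dark, take 20 g of fresh, unfrozen rosettes per line and isolate the peroxisomes together. Check that hydroxypyruvate reductase levels are similar, then probe both fractions for the cargo. This comparison carries the decision when the protein is hard to see.

For the fusion blot, try a series of loads and use more than you need for the marker.

A clear, signal-dependent band is sufficient when you get one. With no band and no cargo, regard import as unproven. With a faint band and cargo only in the targeted sample, accept the line.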